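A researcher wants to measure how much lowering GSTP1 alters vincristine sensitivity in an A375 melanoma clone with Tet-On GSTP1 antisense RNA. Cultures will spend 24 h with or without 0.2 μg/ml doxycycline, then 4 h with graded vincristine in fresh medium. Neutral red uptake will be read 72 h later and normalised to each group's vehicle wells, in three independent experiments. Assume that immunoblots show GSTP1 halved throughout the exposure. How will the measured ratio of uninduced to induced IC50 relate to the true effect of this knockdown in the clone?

Doxycycline is the one reagent that differs between the groups, so I first ask what it does besides inducing antisense. It can inhibit mitochondrial translation and slow growth, which could matter for a drug that kills dividing cells. However, substantial effects generally need around a microgram per millilitre or more, often over days. Here the cells receive 0.2 μg/ml, roughly 0.4 μM, for one day, and it is removed before vincristine arrives. Normalising to each group's vehicle wells cancels a simple difference in cell number. To distort the ratio, doxycycline would have to leave a lasting change in cycling or drug efflux, and I think that unlikely at this dose. Residual drug should also be far too dilute to compete appreciably for transporters.

Next I consider the readout. Neutral red accumulates in acidic lysosomes, and vincristine can leave enlarged cells with altered lysosomal content, so dye uptake need not exactly track cell number. That could shift both IC50s, but would bias their ratio only if the knockdown changed uptake per surviving cell specifically after treatment. I see no reason to expect much of that. Medium changes, solvent and plastic are shared by both groups.

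I therefore expect the measured ratio to approximate the true effect of halving GSTP1 during this exposure, within experimental error and without important systematic bias. A ratio above one indicates sensitisation, and a ratio near one indicates little effect of this partial knockdown. An empty-vector line with and without doxycycline would be useful confirmation, but I would expect its ratio to be about one.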